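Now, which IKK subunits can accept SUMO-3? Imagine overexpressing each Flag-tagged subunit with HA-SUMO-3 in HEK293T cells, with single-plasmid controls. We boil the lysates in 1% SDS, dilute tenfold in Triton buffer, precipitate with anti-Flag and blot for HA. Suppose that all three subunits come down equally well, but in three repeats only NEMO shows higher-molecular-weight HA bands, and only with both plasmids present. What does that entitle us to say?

What does this blot actually detect? It reports HA epitopes that stay with a Flag-tagged protein through boiling, dilution and precipitation. I first ask whether they could belong to a SUMOylated partner, or to free SUMO chains bound to NEMO. Boiling in 1% SDS disrupts those associations, and enough would have to re-form after dilution to give reproducible bands with NEMO alone, which seems unlikely. Antibody chains or HA conjugates sticking to the beads would also appear in the single-plasmid controls. If NEMO were unmodified, I would expect its lane to look like those controls.

Could modification of IKKα or IKKβ be hidden? Equal recovery excludes a shortage of substrate, and hot SDS inactivates SUMO proteases in all samples alike. A scarce or stimulus-dependent conjugate could still be missed, but that only limits how strongly I word the negative.

I also wonder whether overexpression forces the reaction. It may well raise the modified fraction, which would matter if I were claiming that native NEMO is modified at normal levels. My question is only which subunits can accept SUMO-3, though, and the two negative subunits show that the system is not labelling everything indiscriminately.

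I am therefore entitled to say that NEMO can be covalently modified by SUMO-3 in HEK293T cells, and that it is the only one of the three subunits detectably modified under these overexpression conditions. The acceptor lysines, the extent of endogenous modification and its function are separate questions.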